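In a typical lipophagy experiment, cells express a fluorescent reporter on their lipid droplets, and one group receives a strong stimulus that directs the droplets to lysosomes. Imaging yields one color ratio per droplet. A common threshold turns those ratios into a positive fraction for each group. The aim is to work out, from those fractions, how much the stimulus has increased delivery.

Begin with N droplets, of which a fraction f lie inside lysosomes. If a proportion s of those cross the threshold, they contribute Nfs positives. Free droplets cross at a rate b and contribute N(1 − f)b. Dividing the total by N gives

p = b + f(s − b), so f = (p − b)/(s − b).

Comparing raw p values treats s as constant, yet s depends on lysosomal pH. For Keima, the acidic proportion is approximately 1/(1 + 10^(pH − 6.5)), which predicts 99% at pH 4.5 and 76% at pH 6. Because heavy lipid delivery can impair acidification, a stimulus can raise f while reducing s. Calibration at an imposed pH 4.5 cannot reveal that reduction.

Hence s and b must be measured within every group, using three-dimensional enclosure by LAMP1 to decide which droplets are inside. As s − b approaches zero, the estimate becomes unstable, and direct enclosure counts should replace it.

Finally, N includes only droplets still present. Increased surface LAMP1 and secreted triglyceride suggest exocytosis, in which case f understates cumulative delivery. These concerns derive chiefly from artificial tethering and may not apply to basal lipophagy.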